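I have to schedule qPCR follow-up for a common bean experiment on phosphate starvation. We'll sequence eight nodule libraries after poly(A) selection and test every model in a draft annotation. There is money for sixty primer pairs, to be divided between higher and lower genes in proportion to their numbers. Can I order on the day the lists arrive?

That allocation rests on a head count, and head counts go wrong when one contributor has many aliases. Its fluctuation gets recorded repeatedly on the same side.

Here, draft gene models could be aliases for ribosomal RNA. If starved samples retain less, I'd overfund the lower list and buy several assays for one molecule.

I know that soybean's Wm82.a2 includes dozens of ribosomal DNA models that can pass ordinary filters together, possibly owing to unequal carryover. For bean it's only a suspicion, so I'll schedule a check during sequencing, comparing transcripts with nuclear and organellar rRNAs at roughly 90% identity over 100 bases. Any matches come out before normalization. I'll record each direction's total with and without them, and order primers only from the cleaned lists.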